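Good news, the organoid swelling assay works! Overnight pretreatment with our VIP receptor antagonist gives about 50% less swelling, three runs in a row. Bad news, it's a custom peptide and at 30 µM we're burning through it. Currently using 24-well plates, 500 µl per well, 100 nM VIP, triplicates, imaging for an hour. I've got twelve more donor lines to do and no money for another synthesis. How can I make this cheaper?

Move to 96-well plates. Using 100 µl instead of 500 µl cuts peptide use fivefold while preserving the concentration and timing that already work. Seed roughly 30 to 80 organoids in a 4 to 5 µl matrix drop, and fill the outer wells with PBS to limit overnight evaporation.

Twelve donors in triplicate would then need 108 nmol rather than 540 nmol per run. Double that if you replace the antagonist at stimulation, add 20% for pipetting, and compare with what you have left.

You can stretch it further:

- Add VIP as a small, concentrated spike into the pretreatment medium, so you only dose the antagonist once.
- Prepare just enough working solution in low-binding tubes, and freeze the stock in single-use aliquots.
- Try a one-hour pretreatment at 10 and 30 µM. A shorter incubation might let you use less if the peptide degrades overnight, but with only 50% inhibition now, don't lower the dose untested.
- Run a VIP curve, which costs no antagonist. If 100 nM is saturating, dropping to around the EC80 should let a competitive antagonist work at a lower concentration.

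Confirm the smaller format on your established line, then fix the conditions for all twelve donors. Check that each swells with VIP before spending peptide on it. If you're still short, use duplicates before sacrificing donors or independent repeats.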